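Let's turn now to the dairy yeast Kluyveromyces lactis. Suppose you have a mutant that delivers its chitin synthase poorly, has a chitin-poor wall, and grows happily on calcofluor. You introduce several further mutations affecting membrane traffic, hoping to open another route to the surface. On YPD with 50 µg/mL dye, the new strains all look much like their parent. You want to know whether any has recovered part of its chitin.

Your instinct will be to add more dye. But in Saccharomyces, YPD at 100 µg/mL can inhibit a trafficking mutant whose chitin hasn't risen, while YPD at 50 can conceal a real, partial recovery. So change the medium first. Try buffered synthetic complete at about 50 µg/mL, where cells reportedly make more chitin and a small gain may become enough to slow growth.

Here is a liter. Sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Cool it, add 100 mL of sterile 0.7 M potassium phosphate at pH 7.0, and then add Fluorescent Brightener 28 to 50 µg/mL. Leave out the buffer and your dye precipitates. Pour dye-free plates to match.

Now, the support for this is slim and comes from one Saccharomyces background, so run a pilot. You want wild type, the resistant parent, a strong suppressor, a weak one, and a trafficking mutant with no added chitin. In Saccharomyces, those last three are chs6Δ with apl2Δ, apl6Δ and apl1Δ, respectively. In your species, establish equivalents by measuring chitin. Take the lowest dose that distinguishes the weak suppressor from the parent and spares the nonspecific control.

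Spot tenfold dilutions, grow them at 30°C, and look on days two and three. Keep whatever the dye reproducibly inhibits more than the parent, even if that happens only on synthetic medium.

Finally, check the walls of your candidates and doubtful negatives. Heat 35–50 mg of cells in 6% KOH at 95°C for 90 minutes. Wash the pellet and give it 18 hours with chitinase at pH 6.0 and 37°C. Read the released N-acetylglucosamine at 570 nm, using borate and dimethylaminobenzaldehyde with 0–2 mM standards. Millimolar concentration times digest microliters, divided by milligrams of cells, gives nmol/mg. Normalize to wild type, repeat independently, and claim recovery only where chitin exceeds the parent's.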